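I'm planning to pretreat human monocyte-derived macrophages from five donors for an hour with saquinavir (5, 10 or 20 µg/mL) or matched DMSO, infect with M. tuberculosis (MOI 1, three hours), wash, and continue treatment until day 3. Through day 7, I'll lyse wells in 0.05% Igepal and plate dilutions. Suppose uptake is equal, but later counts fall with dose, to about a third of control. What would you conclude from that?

Your counts depend on how many macrophages remain in the well as well as how they handle the bacteria, so the first alternative to consider is drug toxicity. Dying cells detach or release bacilli, which are then discarded with the medium. Your doses are roughly 7 to 30 µM, and the top one is high enough to make this a fair question. Equal uptake argues against acute injury, although it cannot speak for three days of exposure.

For cell loss alone to explain the result, however, you would need to lose something like two thirds of the infected macrophages relative to DMSO. That would usually be an obviously stripped monolayer. Mature, nondividing macrophages are also insensitive to the antiproliferative effects that contribute to toxicity in cell lines, and saquinavir is heavily protein bound, so serum in your medium will lower the free concentration. Modest loss at 20 µg/mL is possible, but it is a less likely explanation for the whole trend, particularly if counts already fall at 5 and 10. Cell counts and a viability stain in parallel infected wells on days 3 and 7 would confirm this.

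The other possibility is that saquinavir acts directly on the bacilli, in the cells or after carryover onto agar. Washing and dilution make carryover negligible, and the drug is not a potent antimycobacterial. A broth culture at the same doses would help separate direct inhibition from a host effect, allowing for some drug accumulation inside cells.

I would conclude that saquinavir reduces the intracellular burden of culturable M. tuberculosis in a dose-dependent way, by about threefold or half a log, through an effect after uptake. Provided the monolayers are comparable, improved macrophage control is the likeliest explanation. Call it killing only if counts fall below the post-uptake value, since otherwise slower growth explains them equally well.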